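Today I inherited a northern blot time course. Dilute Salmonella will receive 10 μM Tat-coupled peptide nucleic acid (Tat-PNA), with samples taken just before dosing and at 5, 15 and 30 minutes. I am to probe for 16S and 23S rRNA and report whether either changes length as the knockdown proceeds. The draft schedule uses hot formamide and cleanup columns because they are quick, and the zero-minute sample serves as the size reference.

Where rRNA runs after Tat-PNA treatment can depend on how the cells were opened. Hot formamide can give a large apparent size change that survives the column, whereas mild lysozyme lysis gives normal bands. A blot simply records those positions. My zero-minute sample has seen no conjugate, so the artifact would look exactly like a response beginning after dosing. A free Tat series would not expose it either.

I will stop each sample in RNAprotect Bacteria, pellet it, and give it 5 minutes at room temperature in TE (pH 8.0) containing 0.5 mg/mL lysozyme. Then come 3.5 volumes of RLT, ethanol to 60%, and a miRNeasy column.

First, though, I will divide untreated, targeting and scrambled Tat-PNA cultures between both lysis methods and blot equal amounts from matching columns. I will do this at 15 and 30 minutes, because little is known beyond brief exposures. Displacement shared by the scrambled conjugate and absent with lysozyme belongs to the preparation, and I will not report it as rRNA processing.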